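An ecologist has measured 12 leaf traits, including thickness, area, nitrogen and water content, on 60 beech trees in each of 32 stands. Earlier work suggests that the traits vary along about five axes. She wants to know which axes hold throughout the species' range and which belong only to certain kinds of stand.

**Question 1. Suppose separate PCAs give two stands an axis with Tucker congruence of .89. Does falling short of .95 show that their axes differ?**

No. Each PCA fits its own sampling noise, and rotation can leave shared and local axes blended. Even after rotation to maximal congruence, exact sharing can fail that cutoff something like half the time in noisy data, and more often after varimax. She should impose identical loadings and see how much fit she loses.

**Question 2. How does she fit such a model?**

She uses common and cluster-specific simultaneous component analysis. After standardizing within stands, she models stand i in cluster k as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. Of Q = 5 loading columns, s are specific (Bₖ) and the rest are common (C). Scores Fᵢ are uncorrelated with unit variance in each stand.

She starts C from the pooled data and Bₖ from cluster residuals. She computes the SVD Xᵢ[C, Bₖ] = UDVᵀ and sets Fᵢ = √nᵢ·UVᵀ, with nᵢ = 60. Regressing all stacked data on the common scores updates C, and regressing each cluster's data on its specific scores updates Bₖ. She alternates until convergence, moves stands to their best-fitting clusters, and refits until none moves. She keeps the best of 25 random partitions plus one from the all-specific model. A scree test on all-specific models sets the cluster count.

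**Question 3. How does she decide what is shared?**

For s = 0 to 5, she records R(s) = 1 − residual SS/total SS and maximizes [R(s)−R(s−1)]/[R(s+1)−R(s)]. She also inspects the curve, since this ratio cannot pick either endpoint. She reports C, rotated separately from each Bₖ. Similar specific axes can pass as common, so she checks agreement between starts and compares neighboring values of s and Q.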